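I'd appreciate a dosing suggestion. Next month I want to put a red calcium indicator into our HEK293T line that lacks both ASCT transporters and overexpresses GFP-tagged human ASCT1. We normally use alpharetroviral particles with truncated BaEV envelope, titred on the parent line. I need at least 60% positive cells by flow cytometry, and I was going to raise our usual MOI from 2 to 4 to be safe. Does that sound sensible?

Package the indicator with VSV-G instead. You only need the gene delivered, and VSV-G works without ASCT2, so its titre on the parent line is a reasonable basis for your dose.

A BaEV titre on those parents largely reports ASCT2 entry. Human ASCT1 is hundreds of times less effective for this vector in HEK293T, so your proposed dose would leave you on the order of 0.1% positive. Doubling cannot bridge that.

If you have another reason to retain BaEV, first test one stock at MOI 0.1, 1 and 3 on your line, the parent and the double knockout, alongside mock and VSV-G controls. Read at least 100,000 cells per tube on day 3 and compare unsaturated titres. Centrifuging cells with vector at MOI 3 (1,200×g, 23 °C, 2 hours) helps several-fold, though you must subtract background from equally spun knockouts. It will still leave you far below 60%.

My advice rests on VSV-G bypassing ASCT2, as its superiority has not been established head to head. Order the VSV-G plasmid and confirm the percentage in one well before scaling up.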